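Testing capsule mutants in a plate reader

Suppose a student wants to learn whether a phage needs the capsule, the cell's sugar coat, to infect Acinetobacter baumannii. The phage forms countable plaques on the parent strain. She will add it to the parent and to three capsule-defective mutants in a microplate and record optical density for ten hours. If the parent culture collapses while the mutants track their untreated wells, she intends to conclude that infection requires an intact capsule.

That conclusion could label a host as resistant. On capsule-defective A. baumannii, a phage can multiply over days without slowing early growth. A lawn would not settle the matter, because some phages of this species replicate in broth on strains where they form no plaques. The reason has yet to be established.

The quantity to follow is the phage itself. Inoculate three 6 ml LB cultures per mutant with 60 µl of overnight growth and phage at 10^4 plaque-forming units (PFU)/ml. Alongside them, run phage without cells, each mutant without phage, and phage with the parent. Shake for three days at 37°C and 180 rpm, subculturing 1:100 each day. Filter the last cultures and count plaques on the parent.

Two transfers reduce unreplicated phage to about 1 PFU/ml or less. Titres far above this and the cell-free control show replication, provided the mutant alone yields no plaques. Loss of a phage that thrives on the parent means no infection was detected. The student should report suppression from her curves and decide host status from the passage.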